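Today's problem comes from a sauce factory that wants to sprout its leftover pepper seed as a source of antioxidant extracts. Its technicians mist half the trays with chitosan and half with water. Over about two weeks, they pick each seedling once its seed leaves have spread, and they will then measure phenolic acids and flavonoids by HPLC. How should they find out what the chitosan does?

You might fill one bag per tray, since the picks look alike. But seedlings reaching that stage a week apart can differ in phenolics more than your treatments do, and can respond differently. One bag blurs those responses, and a treatment that merely delays seedlings can appear to change their chemistry. So fix early and late picking windows, and weigh and extract each tray's two cohorts separately. Fit treatment, cohort and their interaction, with tray as a random effect, and compare treatments within cohorts. The evidence is limited to melon, so pilot this in pepper.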